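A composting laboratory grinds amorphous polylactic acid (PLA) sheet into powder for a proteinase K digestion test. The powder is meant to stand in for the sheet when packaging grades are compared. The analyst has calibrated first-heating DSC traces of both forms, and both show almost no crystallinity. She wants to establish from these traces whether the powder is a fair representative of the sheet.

The usual comparison stops at crystallinity, which wrongly treats all noncrystalline polymer as alike. A sample actually contains crystals (Xc), mobile amorphous material (MAF) and rigid amorphous material (RAF). Grinding could shift MAF into RAF with Xc unchanged.

Three fractions summing to one require two measurements. Only the original crystals contribute net melting heat, so Xc = (ΔHm − |ΔHcc|)/ΔH°, where ΔHcc is the cold-crystallization enthalpy and ΔH° is the melting enthalpy of fully crystalline PLA.

Only mobile chains loosen at the glass transition, so the heat-capacity step scales with their amount. Thus MAF = ΔCp/ΔCp°, where ΔCp° comes from fully amorphous, melt-quenched PLA. Obtain each step by dividing the midpoint gap between extrapolated, peak-free baselines (W/g) by the scan rate (K/s). Subtraction gives RAF = 1 − Xc − MAF.

The analyst should accept the powder only if all three match the sheet within replicate uncertainty. This concern comes from limited evidence in PET, so she should check it for PLA by digesting cold-milled and uncooled powders of matching size.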